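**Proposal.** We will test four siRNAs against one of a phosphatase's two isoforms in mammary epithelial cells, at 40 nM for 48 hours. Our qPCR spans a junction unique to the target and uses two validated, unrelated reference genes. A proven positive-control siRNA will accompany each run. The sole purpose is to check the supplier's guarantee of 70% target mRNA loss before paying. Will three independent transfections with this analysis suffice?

**Review.** One might fear blaming the supplier for bad transfection, but the positive control would expose that.

The design perturbs one of two related products and watches only that one, so any knock-on response will go unseen. Such responses are common here: an siRNA often raises or lowers the unmatched isoform, typically less than its target, perhaps by compensation. Claims about selectivity or phenotype therefore need every isoform measured for every siRNA.

To mislead, though, that shift must enter either the measurement or the conclusion. The sibling contributes nothing to this amplicon or its references, and the guarantee concerns target loss only. It may well move without changing what we owe.

Proceed with three transfections. Calculate 2^(−ΔΔCt) against a non-targeting control, report the mean and spread for each siRNA, and pass those leaving 0.30 or less.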